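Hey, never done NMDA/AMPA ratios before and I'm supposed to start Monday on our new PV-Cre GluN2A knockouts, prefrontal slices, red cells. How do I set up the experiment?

Record evoked EPSCs from each red cell at −70 mV for AMPA and +40 mV for NMDA, using the same stimulus. Work blind, ideally against PV-Cre, reporter-positive littermates with intact GluN2A.

Cut 300 micron slices and use ACSF with 2 mM calcium, 1 mM magnesium and 100 µM picrotoxin at about 32°C. Fill 3 to 5 megaohm pipettes with cesium methanesulfonate internal containing 5 mM QX-314 and 0.1 mM spermine. Stay in one layer, place the stimulator about 100 microns away, and give 0.1 ms pulses every 10 to 15 seconds, aiming for a smooth 100 to 300 pA EPSC. If you get polysynaptic bursts, lower the stimulus or raise calcium and magnesium to 4 mM each.

Wait ten minutes after break-in, then average 15 to 20 sweeps per potential. Keep access under 20 megaohms and stable within 20%.

The usual shortcut divides the +40 mV current at 50 ms by the −70 mV peak. However, PV cells have small NMDA currents, and losing GluN2A should slow their decay, which can mask a smaller peak. I'd instead add 10 µM NBQX after collecting AMPA responses and measure the isolated NMDA peak and decay, using a fresh slice for each cell.

Spend Monday practicing on controls, and confirm that 50 µM D-APV abolishes the isolated current. Once you have knockout data, plot each cell's ratio and decay against the control range, since red doesn't guarantee deletion and efficiency needs checking in each new cross. If a subset looks normal, check deletion in tissue before trusting the group mean.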